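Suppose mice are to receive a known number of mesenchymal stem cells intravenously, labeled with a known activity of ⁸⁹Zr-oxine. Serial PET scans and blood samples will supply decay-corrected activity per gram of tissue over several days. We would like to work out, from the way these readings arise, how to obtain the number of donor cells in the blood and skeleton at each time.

Let N cells carry a total activity A at injection. If all the label stayed in place, a tissue containing n cells per gram would show activity nA/N per gram. Its percent injected dose per gram would then be 100n/N.

In reality, zirconium leaves the cells, enters the blood and is deposited in bone. Writing r for the fraction of their original label that the surviving cells retain, and F for the contribution of metal outside cells, we have:

Measured percent injected dose per gram = 100rn/N + F.

One reading cannot separate these terms. Within days F produces strong knee and spine signal, and it accounts for most of the total blood signal. We must therefore shrink F while preserving r, which leads to the following steps.

1. Check that r is preserved. Brief chelation does not strip live cells, but exposure over days is less certain. Culture labeled cells with and without deferoxamine for the full tracking period, measuring viability and activity in cells and medium. If the drug lowers viability or retention, reduce exposure or confirm tissue counts by qPCR.

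2. Shrink F. Give deferoxamine, 50 mg/kg intramuscularly, 30 minutes before injection and three times daily throughout imaging. It achieves little within four hours, but eliminates almost all false bone signal by around three days and reduces total blood signal about sixfold.

3. Keep an unchelated group to reveal the size of the change.

4. Test clearance using free ⁸⁹Zr with and without drug. What remains is not an estimate of F in mice given cells, so do not subtract it.

5. Measure n independently by donor-specific qPCR, because dead cells with intact membranes can also carry label. At necropsy, count marrow separately from bone.

6. Compare the area under the qPCR blood curve, expressed as 100n/N, with that under the radioactivity curve. Correlation would miss a constant severalfold excess.

Where the two measures agree, estimate cells per gram as N × the chelated reading ÷ 100. Where they differ, use the qPCR count.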